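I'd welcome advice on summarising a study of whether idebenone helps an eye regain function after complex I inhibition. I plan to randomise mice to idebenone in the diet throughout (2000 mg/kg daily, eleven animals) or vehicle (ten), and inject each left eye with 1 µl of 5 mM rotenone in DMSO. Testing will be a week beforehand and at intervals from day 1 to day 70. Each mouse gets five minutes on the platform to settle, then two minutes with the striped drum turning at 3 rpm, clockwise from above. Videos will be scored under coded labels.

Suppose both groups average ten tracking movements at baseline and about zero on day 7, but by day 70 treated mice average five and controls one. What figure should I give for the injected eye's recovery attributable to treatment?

Head tracking is a response of the whole animal, and dietary idebenone reaches both eyes, so the healthy right eye could in principle supply the apparent recovery. In mice, however, tracking is driven overwhelmingly by temporal-to-nasal motion. A drum turning clockwise from above moves stripes in that direction across the left eye, which is the injected one.

The day 7 result checks this selectivity. Both groups score about zero despite an intact right eye, already exposed to idebenone in treated mice. Without left-eye recovery, scores should stay near that floor. To explain the result, the right eye would have to acquire a late, drug-dependent response to its non-preferred direction amounting to 40% of normal tracking, which is unlikely. Spontaneous recovery and occasional miscounted movements are allowed for by the controls' score of one.

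The figure to report is therefore four additional tracking movements per two-minute test at day 70, or 40 percentage points of baseline performance: 50% recovery with idebenone against 10% with vehicle. It should be described as recovery of the injected eye's optomotor response, since movement counts do not translate proportionally into acuity or surviving cells.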